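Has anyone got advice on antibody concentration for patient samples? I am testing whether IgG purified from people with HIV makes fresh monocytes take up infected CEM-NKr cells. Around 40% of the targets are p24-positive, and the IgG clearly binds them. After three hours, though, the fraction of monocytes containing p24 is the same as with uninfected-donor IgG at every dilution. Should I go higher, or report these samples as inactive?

Try a different target before doing either. You already have binding and enough infected cells. The likely obstacle is that a CEM-NKr cell is larger than the monocyte trying to engulf it, which extra IgG cannot fix.

Primary CD4+ T cells are smaller and should be your default. Purify them by negative selection, stimulate for 48 hours with phytohemagglutinin, and assay three to four days post-infection. Anywhere from 10% to 40% p24-positive among viable cells will do.

Preincubate 30,000 with your IgG dilutions for 30 minutes at 37°C, and keep your three-hour incubation, using 90,000 dye-marked monocytes. Stain CD3 before permeabilizing for p24, so that you can recognize T cells merely clinging on. Let a no-antibody well define the p24 cutoff. Your result is the percentage of positive monocytes with patient IgG minus that with uninfected-donor IgG.

Not every lab sees this problem, and the size explanation is an inference. Test both targets on one plate, ideally with a known active antibody, before calling any sample negative.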